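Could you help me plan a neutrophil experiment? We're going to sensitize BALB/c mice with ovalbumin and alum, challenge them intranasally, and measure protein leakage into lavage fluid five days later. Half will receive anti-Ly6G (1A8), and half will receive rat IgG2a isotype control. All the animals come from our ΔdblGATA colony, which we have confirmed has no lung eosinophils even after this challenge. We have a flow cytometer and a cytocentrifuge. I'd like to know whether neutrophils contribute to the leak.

Both of your groups lack eosinophils, and that makes this a straightforward comparison. In some eosinophil-rich mouse lungs, 1A8 lowers eosinophils along with neutrophils, so an effect credited to one cell could belong to the other. Your animals have no eosinophils to lose by any route, so you can use the standard design.

1. Randomize the mice to 1A8 or isotype, balancing age and sex and mixing treatments within cages. Sensitize and challenge both groups together.

2. Give your usual depleting dose of 1A8 intraperitoneally, beginning the day before challenge and repeating it to cover the five days. Give the controls the same amount of rat IgG2a on the same days.

3. On day five, lavage every mouse with the same volume and record how much you recover. Spin out the cells and measure protein in the supernatant, with the samples coded so that the operator does not know the groups.

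4. Confirm neutrophil depletion in the lungs, as you would in any such experiment. Injected antibody can mask Ly6G, so identify neutrophils as live CD45-positive, CD11b-positive, Ly6C-intermediate cells with the appropriate scatter, and confirm their appearance on cytospins. Use counting beads to obtain absolute numbers.

5. Calculate percent neutrophil loss as 100 × (1 − treated count / isotype count), using the mean count for each group.

6. Compare lavage protein between the groups, treating each mouse as one observation, and report the difference with its confidence interval beside the depletion figure.

If neutrophils are well depleted and leakage is unchanged, report that you detected no neutrophil contribution to this readout. If they are well depleted and leakage falls, conclude that neutrophils contribute to the leak in these mice.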